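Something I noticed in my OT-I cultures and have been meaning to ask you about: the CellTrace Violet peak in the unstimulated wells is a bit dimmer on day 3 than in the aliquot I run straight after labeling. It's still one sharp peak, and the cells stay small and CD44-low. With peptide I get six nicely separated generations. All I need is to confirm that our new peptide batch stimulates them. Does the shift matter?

No, the shift doesn't matter. Six generations with peptide, against a single peak of small, CD44-low cells without it, confirms that your new batch stimulates them.

CellTrace Violet normally dims somewhat without division, mostly in the first day or so, as cells lose unbound dye and turn over short-lived labeled proteins. Use the day 3 unstimulated peak as generation zero, rather than the freshly labeled aliquot, and go ahead with the peptide.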